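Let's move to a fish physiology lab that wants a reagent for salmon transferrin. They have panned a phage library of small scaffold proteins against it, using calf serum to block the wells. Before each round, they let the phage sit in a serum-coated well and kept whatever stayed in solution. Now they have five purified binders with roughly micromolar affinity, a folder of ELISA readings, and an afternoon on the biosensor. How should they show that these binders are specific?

Most people would run serum albumin, see a flat trace and stop, trusting the serum step to have removed everything else. The flaw is that depletion can leave binders behind, and albumin looks nothing like transferrin. Calf serum contains bovine transferrin. A clone could bind that just as tightly as the salmon protein, and the albumin trace would never tell you.

So begin by writing down what is in every blocker you used, and mark the target's relatives. Compare folds too, because sequence searches can miss distant family members.

Next, open that ELISA folder and compare target wells with serum-only wells, round by round. Strong serum-only signal may be coming from cross-reactive clones.

Now comes the measurement I most want you to remember. Test purified bovine transferrin first, and note whether it carries iron, since that affects its shape. Keep albumin as your unrelated protein, and spend any spare channel on something with the target's charge.

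Give both transferrins the same titration, doubling from about 0.08 to 10 micromolar, and go lower if the responses saturate. The unrelated proteins need just the highest concentration. Put the unselected scaffold through all of this as well, so you know whether binding was acquired.

Then, keeping orientation and fitting model the same, divide the bovine Kd by the salmon Kd. If you get about one, that clone cannot tell them apart. Call any Kd beyond your range approximate, and call the affinities apparent if oligomers are binding a crowded surface.

What if unrelated proteins bind? Suspect stickiness. If only the transferrins bind and the parent is silent, suspect a shared epitope. You can then change blocker, counter-select with bovine transferrin and remeasure.

We have too little evidence to say how often depletion fails, which is why you check. And had your blocker held no relative, you would look first for relatives in the fish samples.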